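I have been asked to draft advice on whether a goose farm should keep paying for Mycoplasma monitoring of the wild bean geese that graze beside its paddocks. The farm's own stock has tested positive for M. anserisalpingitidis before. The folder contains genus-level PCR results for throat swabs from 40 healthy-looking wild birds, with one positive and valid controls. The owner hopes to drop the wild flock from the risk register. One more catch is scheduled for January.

Get cloacal swabs in January before advising any change to the register. That goes at the top of my draft. I cannot treat cloacal carriage as something confined to farms or diseased birds, because healthy wild geese have it too. Their throats are seldom positive, so the result in this folder could easily come from a flock in which most birds are carriers.

I will ask the catchers to rotate a sterile synthetic swab gently on the cloacal wall, 1–2 cm in, keep it cool in preservative, and freeze it by evening at −20 °C or below. The laboratory should repeat the genus 16S screen with an inhibition control, run species assays starting with M. anserisalpingitidis, and sequence whatever remains unnamed.

I will calculate positives over birds tested without pooling in the old throat results. Since the support for this site preference is modest, I will also request paired swabs from some birds and count the disagreements in each direction. Even finding the farm's species next door would not prove transmission.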